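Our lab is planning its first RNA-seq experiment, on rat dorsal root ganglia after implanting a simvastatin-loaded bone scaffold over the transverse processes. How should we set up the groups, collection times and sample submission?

I'd use three groups: sham surgery, blank scaffold and simvastatin scaffold, with identical exposure and decortication. Loaded versus blank isolates the drug's added effect, while blank versus sham shows the material's effect. Keep both controls, because a buffer-soaked collagen carrier can recruit macrophages and alter expression in ganglia it probably doesn't touch, and your scaffold might too. Aim for six rats per group per time, plus a spare or two, matched for age and balanced for sex if you use both. Randomise within surgery days.

Collect at day 7 for early inflammatory and injury responses and day 28 for persistent changes, adjusting to your release profile. That makes 36 samples. With fast release, consider day 3 as well, since drug-related inflammatory transcripts may peak before macrophages build up. If money is tight, keep the replication and drop a time point. Add naive rats only if the effect of surgery itself matters.

Take the same ganglia beside the implant from every rat, typically L4 and L5 for a scaffold at that level. Pool within an animal, so each library represents one rat. Collect at a consistent time of day, dissect quickly on ice, trim the roots consistently, snap-freeze and store at minus 80 °C. Practise through to extraction on spare tissue first, because ganglia are small and tough, and new bone can make access awkward. Bead homogenisation in a phenol-based reagent followed by a micro column with DNase works well.

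Speak to the sequencing facility before operating. A typical submission is 200 to 500 ng of RNA, measured by fluorometry, with an integrity number of at least 7, shipped on dry ice. Request stranded poly(A) libraries and about 30 million read pairs per sample. Ribosomal depletion is better for partly degraded RNA, but use one method throughout. Balance groups across extraction and library batches, and supply a sheet recording these alongside surgery dates.

Analyse raw counts in DESeq2 or edgeR at a 5% false discovery rate. Bulk changes can reflect incoming immune cells as well as altered expression, so if implants are bilateral, sequence one side and fix the other for confirmatory staining.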